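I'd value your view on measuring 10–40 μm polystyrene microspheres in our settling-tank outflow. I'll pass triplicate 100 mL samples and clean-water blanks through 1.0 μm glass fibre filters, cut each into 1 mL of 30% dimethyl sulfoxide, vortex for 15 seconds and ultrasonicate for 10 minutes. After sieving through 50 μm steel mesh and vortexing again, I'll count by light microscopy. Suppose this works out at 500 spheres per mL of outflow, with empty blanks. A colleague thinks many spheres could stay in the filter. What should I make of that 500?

At 500 per mL, you'd have recovered about 50,000 spheres from each filter, so there are plenty to count, and the empty blanks argue against contamination. Neither tells you how many were left behind.

Could that be enough to matter? Spheres of 10–40 μm should be caught near the top of a 1.0 μm filter, which helps. But that surface is a tangle of fibres, and 30% DMSO dissolves none of it. Cutting and sonicating the filter in just 1 mL will probably leave a wet pulp, which then collects on the 50 μm mesh and can strain out spheres you had already freed. These losses all push the count down, and they could be large. At 80% recovery the true figure would be 625, while at 25% it would be 2,000. Close triplicates wouldn't distinguish those cases, because all three could lose the same share.

I'd spike a known number of spheres across your size range into 100 mL of outflow and take it through the whole procedure alongside unspiked samples. At this concentration you could also count well-mixed, unfiltered outflow in a 1 mL Sedgewick–Rafter chamber after letting the spheres settle, which avoids the extraction altogether.

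Your colleague's concern is sound. Treat 500 per mL as a lower bound, possibly well below the real concentration, until you have a recovery figure or a direct count.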